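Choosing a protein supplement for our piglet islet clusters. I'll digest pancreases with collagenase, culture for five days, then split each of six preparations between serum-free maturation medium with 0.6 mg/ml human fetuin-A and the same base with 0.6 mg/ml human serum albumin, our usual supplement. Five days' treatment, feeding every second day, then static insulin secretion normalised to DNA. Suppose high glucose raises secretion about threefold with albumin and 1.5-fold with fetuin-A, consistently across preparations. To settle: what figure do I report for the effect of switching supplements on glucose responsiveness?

Each preparation supplies both arms, so differences between piglets and digests are shared, as are the base medium and feeding schedule. The stimulation index is high-glucose secretion divided by low-glucose secretion, so the amount of tissue cancels out.

Could albumin itself be supporting the clusters, making part of the gap a loss of albumin? That would matter for a claim about how fetuin-A acts. My question is what happens when I replace one with the other, and losing albumin is part of that switch, so this is the right comparator.

For the calculation, I'll divide the fetuin-A index by the albumin index within each preparation, then take the geometric mean and 95% confidence interval, with n = 6. Basal and stimulated secretion per unit DNA go alongside to show which one moved. The ratio here is 1.5/3, or 0.5.

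I'll report that switching to fetuin-A at 0.6 mg/ml for five days roughly halves the stimulation index, from about 3 to 1.5, which favours keeping albumin.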